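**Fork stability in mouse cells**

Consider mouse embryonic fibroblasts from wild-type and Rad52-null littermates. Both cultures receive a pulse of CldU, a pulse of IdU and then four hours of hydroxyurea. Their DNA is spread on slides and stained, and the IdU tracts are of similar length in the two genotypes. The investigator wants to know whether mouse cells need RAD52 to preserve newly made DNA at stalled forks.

Equal lengths cannot settle this, because a tract that has lost one labelled strand still stains through the other. Repeat the experiment, permeabilising the cells and incubating them with S1 nuclease (20 U/mL, 30 minutes, 37°C) or buffer alone before spreading. S1 removes the surviving single strand. Compare mutant with identically digested wild type. Shortening that needs S1, and is prevented by 50 µM mirin during the stall, supports MRE11-dependent degradation. Evidence for this effect of RAD52 loss is limited, and S1 also cuts gaps, so confirm nascent-strand exposure by non-denaturing IdU staining.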